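Anyone comparing mutant and normal mice in one cage would assume that the normal animals show the unstimulated state. But gut microbes induce the immune signal IL-18 in both, which probably hides the effect of a mildly overactive immune sensor. In germ-free animals, the normal level nearly vanishes and the mutation's effect can emerge.

A similar surprise awaits those who feed a self protein to dendritic cells, which display protein fragments to T cells. Unfed cells can already provoke a response, probably with their own copy, so feeding adds little. Each experiment has a control that receives an input nobody gave it.

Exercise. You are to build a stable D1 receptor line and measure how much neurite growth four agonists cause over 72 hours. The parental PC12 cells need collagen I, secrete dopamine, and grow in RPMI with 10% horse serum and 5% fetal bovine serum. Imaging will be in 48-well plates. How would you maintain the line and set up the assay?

Solution. Secreted dopamine is the counterpart of the microbes and of the dendritic cells' own protein. Once PC12 cells have D1, they extend neurites with nothing added, apparently by answering their own transmitter, and stable selection leaves this intact. Vehicle wells will read high, and all four agonists will be undervalued.

Unlike microbes, the source can't be excluded, because it is the cell being measured. You therefore need one measure for growth and another for the assay, when the receptor must be available.

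Passage and plate in 10 µM haloperidol, which blocks D1 at that concentration, ideally starting at transduction. The next day, wash thoroughly, as carryover would weaken the agonists. Put 10 µM reserpine in all assay wells to deplete dopamine, and include 10 µM SKF81297 as a positive control. At 72 hours, report each agonist's neurite length per cell minus that with reserpine and vehicle.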